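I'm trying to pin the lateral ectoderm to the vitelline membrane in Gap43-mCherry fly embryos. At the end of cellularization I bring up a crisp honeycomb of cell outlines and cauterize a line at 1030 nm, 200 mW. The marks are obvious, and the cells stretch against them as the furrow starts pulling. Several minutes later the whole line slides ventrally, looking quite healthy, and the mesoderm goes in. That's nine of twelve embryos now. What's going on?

My best bet is that you're burning too deep. A crisp honeycomb usually means you're focused on lateral membranes, several microns below the apical surface. A burn just 2 to 5 µm down can leave an obvious scar that holds briefly and then lets go, probably because it barely welds the cells to the vitelline membrane. The lateral ectoderm only starts its main ventral shift several minutes into furrow formation, so a weak anchor looks fine at first.

Focus outward until the honeycomb gives way to the fuzzy apical surface, and find the vitelline membrane by its autofluorescence under blue excitation or by reflection. Burn where the two meet. Keep 200 mW for now and try a few embryos at depths 1 to 2 µm apart. Because the egg curves, use short segments and refocus for each.

If the depth is right, the next suspect is poor contact across the perivitelline space. Mount the lateral side flat on the glued coverslip, work within that flattened patch, and cover promptly so the embryo stays plump. Less likely, the weld is forming but is too weak. In that case, slow the scan or add a second pass before raising the power, and back off if you get persistent bubbles or leakage.

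To tell these apart, take a z-stack just after burning and another after sliding, and view them in cross-section. A scar beneath an unmarked vitelline membrane points to depth, while a fluid gap points to contact. A mark left on the membrane, with the scar peeling away from it, suggests a weak weld. If you have stacks of the three that held, check their burn depth first.

Should single lines still slip, place two parallel lines a couple of cells apart to share the load. Count an embryo as pinned only if the scar stays fixed relative to the vitelline membrane until controls have finished invaginating, since early stretching doesn't prove attachment. The nine that slipped can't tell you whether the mesoderm goes in without lateral movement.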